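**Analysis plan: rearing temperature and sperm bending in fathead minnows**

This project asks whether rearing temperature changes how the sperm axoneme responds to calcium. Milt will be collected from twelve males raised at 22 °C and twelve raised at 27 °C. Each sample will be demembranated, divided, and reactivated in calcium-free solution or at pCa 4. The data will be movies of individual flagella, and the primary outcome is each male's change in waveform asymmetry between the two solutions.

Waveforms come only from cells that reactivate, and their number can depend jointly on ATP and calcium. In zebrafish, higher ATP produces a quicker beat in fewer sperm, and 150–200 µM can abolish beating at pCa 4 while some continues in EGTA. Optimizing in EGTA could thus cost us the primary outcome. Support for that range is slim, and other species often accept millimolar ATP, so we will establish our own level.

1. The base will contain 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Sperm will be demembranated in 20 volumes of base with 0.1 mM EGTA, held on ice and used within an hour.
3. Reactivation will use 10 volumes of base with ATP, 50 µM ADP to reduce frequency variation, and either 0.1 mM EGTA or 0.1 mM CaCl₂ (nominally pCa 4).
4. Before data collection, both solutions will be tested at 50, 100, 150 and 200 µM ATP, and higher if reactivation stays good. Fraction beating and frequency will be scored separately.
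5. **The ATP level yielding the most steadily beating cells in calcium will be fixed for all samples, even if the beat is slower.** Failure confined to calcium will prompt a test at lower ATP before any claim of arrest. A buffer change will require a new titration.
6. Head-attached sperm with free flagella will be filmed at about 100 frames per second, and at least five frames across one cycle will be traced.
7. Pooled tangent angles will be fitted against arc length as θ(s) = κs + b, with |κ| as asymmetry. Residuals should oscillate symmetrically. If they are skewed, flagellar regions will be analysed separately.
8. Each male's difference in mean |κ| between solutions will be compared across temperatures and reported with the fractions beating. Frequencies will not be interpreted as those of intact sperm.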